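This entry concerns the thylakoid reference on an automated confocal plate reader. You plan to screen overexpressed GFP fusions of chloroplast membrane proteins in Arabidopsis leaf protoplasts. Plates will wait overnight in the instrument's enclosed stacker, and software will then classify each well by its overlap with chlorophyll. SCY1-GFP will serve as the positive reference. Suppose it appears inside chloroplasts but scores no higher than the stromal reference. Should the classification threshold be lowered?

Lowering the threshold would teach the software to call stromal signal thylakoid. The reference really is in the stroma, because an enclosed stacker is dark, and overexpressed SCY1-GFP stalls after import in darkness. The mechanism is unresolved.

**Correct the incubation.** Hold transfected cells in 1 ml of W5 solution for 12 hours under growth chamber lights, during the donor plants' day, and load them just before reading. SCY1-GFP then overlaps nearly completely with chlorophyll. For overnight runs, grow donors on a reversed cycle of 12 hours dark and 12 hours light.

**Test each candidate.** Other fusions need not share this behavior. Split every transfection between lit and dark plates at matching temperature. Include SSU-GFP and TIC20-mCherry, since a low score cannot distinguish stroma from envelope, and spectrally unmix GFP from chlorophyll.

**Make the calls.** Accept a membrane location that agrees across plates. Send candidates that look stromal on both for fractionation and an immunoblot for cleaved GFP. Where a fusion shifts onto chlorophyll only in light and SSU-GFP does not, classify it from the lit plate.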